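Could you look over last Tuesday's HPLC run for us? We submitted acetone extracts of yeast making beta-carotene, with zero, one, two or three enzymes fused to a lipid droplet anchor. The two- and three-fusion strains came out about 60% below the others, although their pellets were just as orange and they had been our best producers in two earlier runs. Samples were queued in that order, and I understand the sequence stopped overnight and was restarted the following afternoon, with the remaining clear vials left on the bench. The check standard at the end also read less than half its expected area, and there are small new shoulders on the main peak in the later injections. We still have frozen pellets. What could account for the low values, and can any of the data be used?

The beta-carotene most likely degraded while the vials sat on the bench. In acetone, light and air isomerize and oxidize it, and the new shoulders are typical of cis isomers. Your check standard fell by a similar amount and has nothing to do with the strains. Because the two- and three-fusion samples were queued last, they would have taken the damage, which explains why their pellets were still just as orange.

The other possibility is an instrument fault after the restart, such as short injections, although that wouldn't readily explain the shoulders. To tell them apart, inject a freshly prepared standard beside the old one. If the fresh one has its normal area and shape, the vials were the problem. If it also looks wrong, have the injector and column checked before rerunning. With diode array data, a slightly blue-shifted spectrum in the shoulders, sometimes with an extra band near 340 nm, supports isomerization.

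You can use the injections made before the stop, provided the opening standard passed and their peaks are clean, but treat them as provisional without a valid closing check. Use the timestamps to find the cutoff and exclude everything after it. Don't rescale to the check standard or add the shoulders back in, because losses vary between vials and oxidized material largely disappears at 450 nm. This run gives no evidence that the extra fusions hurt production.

Re-extract the frozen pellets for all four strains together, keeping some in reserve. Work cold in dim light, use acetone with 0.1% BHT, and repeat until the pellets are colorless. Run them the same day in amber vials in a cooled autosampler, in randomized order, with a standard every six to ten injections. Check the standard's concentration by absorbance first, and keep a spare aliquot of each extract at minus 80 degrees so another stoppage only costs you a reinjection. If the pellets have faded or thawed, regrow the strains.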